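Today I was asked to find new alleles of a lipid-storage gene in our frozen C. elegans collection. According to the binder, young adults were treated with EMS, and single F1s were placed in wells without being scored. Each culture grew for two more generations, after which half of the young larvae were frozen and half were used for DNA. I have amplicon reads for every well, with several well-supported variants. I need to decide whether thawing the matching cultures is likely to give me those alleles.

An EMS lesion can persist through several divisions before becoming a mutation, so an F1 from a late-treated parent may be mosaic. That matters when someone picks the F1 itself for a dominant trait, since its germline may lack the change. For that job I would mutagenize at about L2, which improves transmission and gives surprisingly modest jackpots.

What did we actually sample, though? Our DNA came from the F1s' descendants. A real induced variant in those larvae has already been transmitted, and their siblings are in the freezer. The age of the treated parents gives me no reason to distrust these calls.

I will therefore do the normal recovery. I will confirm each variant with a fresh PCR, thaw the matching culture, and single a couple of dozen worms, or more if the variant's read fraction is low. Once they have laid eggs, I will genotype them. Then I will backcross carriers and isolate homozygotes, balancing any allele that proves lethal or sterile.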